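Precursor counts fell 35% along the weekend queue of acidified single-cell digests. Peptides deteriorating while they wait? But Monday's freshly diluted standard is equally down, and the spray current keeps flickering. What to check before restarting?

Check the spray first. A fresh standard that is equally down argues against peptides deteriorating, and the flickering current makes a fouled or partly blocked emitter the best bet. Keep the remaining cells sealed and cold, or freeze them if the repair will take more than a day.

Look at the tip under flow for deposits, damage or a pulsing droplet, and compare Friday's pressure traces with today's. If the tip looks bad, replace the emitter and confirm its position and voltage. Higher pressure supports a blockage, although normal pressure doesn't clear the tip.

Low or oscillating pressure, especially with late peaks, points instead to a leak or air. Check solvent levels, purge the pumps and run a leak test. If both flow and tip look normal, clean and reseat the high-voltage contact.

If the spray steadies but signal stays low, clean the inlet capillary or transfer tube and check calibration. Broad peaks would send you to the trap or column next.

Restart only after a blank and two or three low-load standards show steady spray, with the standards' counts and intensities within about 10% of normal. Then include a standard every 10 to 20 cells. Use the weekend's ion traces to find when the dropouts began, and flag those runs so that the drift isn't mistaken for biology.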